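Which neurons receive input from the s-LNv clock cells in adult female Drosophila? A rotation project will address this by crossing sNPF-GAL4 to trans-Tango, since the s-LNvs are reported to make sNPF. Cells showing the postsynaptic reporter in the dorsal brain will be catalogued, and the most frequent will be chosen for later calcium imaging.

**1. What must be true before the catalogue can describe s-LNv targets?**

The driver must express the tracing ligand in s-LNvs, and a peptide map cannot establish that. In females of at least one sNPF-GAL4 line, detectable s-LNv labeling is practically nil, even with a sensitive stained reporter. Many other neurons do express the driver, so a rich postsynaptic pattern could arise entirely from them.

**2. How can the student test the stock?**

Cross it to 40xUAS-mCD8::GFP and stain five or so female brains for GFP and PDF. Use bright mushroom bodies as proof that the cross and GFP staining worked, then score GFP in each small PDF-positive cell body. If about four per hemisphere are positive, check again using the presynaptic marker in trans-Tango flies.

**3. How should candidates be chosen for calcium imaging?**

Even good coverage does not show which labeled neuron supplies a given partner, so candidates need support from a more selective driver. If s-LNv labeling is scarce, the student should build the catalogue with PDF-GAL4 instead, and prioritize cells whose processes meet the s-LNv dorsal terminals.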